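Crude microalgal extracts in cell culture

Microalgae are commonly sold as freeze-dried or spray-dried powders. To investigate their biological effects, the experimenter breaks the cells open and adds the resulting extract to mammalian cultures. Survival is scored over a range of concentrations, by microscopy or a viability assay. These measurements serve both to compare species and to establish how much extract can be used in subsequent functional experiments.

The essential precaution is to wash the biomass before disrupting it. Drying deposits cultivation residues on marine and freshwater algae alike. Direct homogenisation dissolves these into the extract, beyond the reach of centrifugation or sterile filtration, where they may account for much of the apparent toxicity. The error ranges from modest to several orders of magnitude, depending on the powder, so it can create false differences between species.

Disperse the powder gently at 10% w/v in isotonic culture medium, keeping the algae intact. Sediment them at the lowest sufficient speed, reserve the liquid and wash a second time in fresh medium. Make up to the initial volume, disrupt with beads at 4°C and verify breakage microscopically. Clarify at 200 × g for 10 minutes, since greater force or filtration may strip out lipophilic constituents. Store portions at −70°C.

Assay washed and unwashed preparations in parallel for the full exposure period, as tolerance over a few hours may not persist. Begin with tenfold steps between 1% and 0.0001%, then narrow the intervals around the threshold. Express doses as follows:

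% w/v = 100 × starting powder (g) ÷ homogenate volume (mL) ÷ dilution factor

Select a dose below the washed preparation's limit, such as half, and verify survival.

Two checks support the interpretation. First, apply the reserved washes at matching powder-equivalent doses. Toxicity in these, together with improved tolerance of the extract, indicates removable material, while toxicity in the last wash calls for further washing. Second, measure protein and pigment in each fraction, because algae damaged by drying can leak, leaving a depleted extract that also appears less toxic.

A normal osmolality reading is no reason to omit washing. Sodium chloride at 0.01% contributes only about 3 mOsm/L, so injury at such doses is not bulk osmotic stress. Although salts are suspected, the harmful material remains unidentified and may include algal compounds. Work on secreted or readily soluble substances, or on the whole food, should examine both fractions.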